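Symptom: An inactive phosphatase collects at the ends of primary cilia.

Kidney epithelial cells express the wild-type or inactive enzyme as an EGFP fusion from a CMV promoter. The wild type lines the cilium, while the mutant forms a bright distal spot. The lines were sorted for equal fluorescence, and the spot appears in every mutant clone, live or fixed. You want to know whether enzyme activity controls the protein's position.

Possible cause: The spot may require both the mutation and EGFP. This tag self-associates weakly and could retain whichever fusion becomes locally concentrated. The wild type may never reach that concentration, even in equally bright cells. More clones cannot exclude this, because they all carry EGFP.

Action: Change the tag before studying mechanism.

1. Rebuild both proteins with an unrelated monomeric tag such as mCherry, keeping the promoter, linker and fusion position.
2. Confirm that the new wild-type fusion is active, and image all four constructs at similar expression.
3. Calculate (tip − background)/(shaft − background) from mean intensities. A value near one means no enrichment.
4. Check whether the mutant exceeds the wild type under each tag by more than clones differ.

Interpretation: If the spot persists, investigate delivery, retention and retrieval. If it vanishes, report a likely tag artifact. Red proteins can also mislocalize, so settle disagreements with monomerized EGFP or antibody staining of the untagged mutant. Evidence on the frequency and cause of this artifact is thin, so test your own fusion.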